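An error bar reflects only those things that were allowed to vary. Conditions common to all the repeats contribute nothing to its width, however much they influence the estimate.

Psychologists see this when people must name either a large letter or the small letters composing it. A person's speed advantage for one level is consistent within a session, yet reproduces poorly a week later, probably because temporary states last throughout each visit.

Evolutionary biologists see it when dating a lineage from one remote fossil. Resampling the sequences gives a narrow range of ages, but reprocessing them can give an age well outside it, probably by altering relative branch lengths in the tree.

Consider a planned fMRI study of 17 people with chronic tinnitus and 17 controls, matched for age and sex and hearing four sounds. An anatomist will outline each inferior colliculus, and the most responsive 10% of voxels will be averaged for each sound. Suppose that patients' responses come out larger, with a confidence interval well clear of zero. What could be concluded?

The participants vary here, but the procedure for locating the response does not, so the interval is silent about it. That procedure stands where the single visit and the single processing pipeline stood. Concluding that the colliculus is overactive in tinnitus would claim more certainty than the design supplies. As with dating, and unlike the letter task, reanalysis is enough to test this.

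The finding would be provisional. Such an increase can vanish when the same images are analysed with a template outline and one voxel set. Evidence is limited and the cause unknown, but the outline appears most important and can change patients' amplitudes more than controls'.

Use both a template and outlines drawn blind to group. Within each, select the top 10% by per-sound t-statistics and by one omnibus F-test. Holding participants and model constant, tabulate the four group differences with intervals, and test whether changing the outline shifts one group more. Assert an increase only if its direction and approximate magnitude hold under both outlines.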